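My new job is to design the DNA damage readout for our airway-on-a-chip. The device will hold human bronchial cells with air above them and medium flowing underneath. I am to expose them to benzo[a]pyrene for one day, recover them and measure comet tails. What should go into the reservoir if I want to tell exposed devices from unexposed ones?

I'll start by perfusing 0.25 mM hydroxyurea and 2.5 µM AraC for the whole day. I need repair blocked to see the adducts, but the familiar fourfold stronger mix increases vehicle damage in static bronchial air-liquid interface cultures. There, the weaker mix preserves the signal with roughly 20% background tail DNA. Flow could change delivery, so my first devices will cover a narrow inhibitor range and none, each with and without benzo[a]pyrene. I'll lock in a level that separates the two, spares viability and keeps vehicle from exceeding 20–30%.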